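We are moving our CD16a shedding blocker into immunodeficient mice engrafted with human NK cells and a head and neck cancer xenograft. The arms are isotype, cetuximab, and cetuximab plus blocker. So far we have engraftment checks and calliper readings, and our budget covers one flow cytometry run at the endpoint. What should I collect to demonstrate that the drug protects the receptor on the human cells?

Collect blood. Tumour NK cells can show reduced CD16a despite effective treatment, probably because synthesis and internalisation also govern their surface levels. Gate live human CD45⁺CD3⁻CD56⁺ cells independently of CD16, and stain with a CD16 clone that does not compete with your blocker. For every mouse, calculate the percentage of NK cells that are CD16a-positive. Look first for a drop with cetuximab versus isotype, then for higher values with the combination than with cetuximab. The pattern comes from receptor-humanised mice, so verify that initial drop in yours before claiming protection.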